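The protein ATG2A holds two membranes together and passes lipids between them. Mutants labelled transfer-deficient can also grip poorly, despite normal abundance and location. Their failure to replace the normal protein therefore cannot establish that transfer is essential. Reassuring controls say little about a function that none of them measures.

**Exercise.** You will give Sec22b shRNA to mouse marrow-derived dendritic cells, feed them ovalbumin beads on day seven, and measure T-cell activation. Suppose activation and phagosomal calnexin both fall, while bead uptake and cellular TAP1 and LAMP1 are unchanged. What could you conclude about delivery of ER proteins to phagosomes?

**Solution.** Delivery is impaired, but its share of the presentation defect is unresolved. When several activities depend on one component, removing it makes the activity under study look responsible for everything.

ER delivery corresponds to lipid transfer, and TAP1 and LAMP1 to the reassuring controls. The counterpart of tethering is a population of storage endosomes marked by IRAP and syntaxin 6. Sec22b shRNA can nearly abolish these without disturbing those controls, possibly by misrouting IRAP. Losing IRAP alone accelerates phagosome maturation and reduces cross-presentation, so you could overestimate delivery's contribution by an unknown amount.

Co-stain both markers with Sec22b and plot their mean intensities against it, cell by cell, using uneven knockdown as a dose series. Normal markers make this alternative unlikely. If both track Sec22b downwards, compare phagosomal LAMP1, Rab7 and remaining ovalbumin with controls after a 20-minute pulse and chases of zero and 40 minutes.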